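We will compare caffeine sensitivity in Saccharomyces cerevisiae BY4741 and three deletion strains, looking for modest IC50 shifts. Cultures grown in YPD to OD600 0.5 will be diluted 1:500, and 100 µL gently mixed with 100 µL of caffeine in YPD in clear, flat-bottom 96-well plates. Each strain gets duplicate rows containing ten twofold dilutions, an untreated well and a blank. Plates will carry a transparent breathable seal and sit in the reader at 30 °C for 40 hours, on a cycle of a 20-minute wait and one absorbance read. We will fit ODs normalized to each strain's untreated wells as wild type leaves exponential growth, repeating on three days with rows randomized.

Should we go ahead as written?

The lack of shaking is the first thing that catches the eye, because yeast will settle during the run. Once settled, each cell will leave its descendants where it landed. Are the founders close enough for those patches to merge before the measurement? Diluting 1:500 and then twofold leaves OD600 0.0005, which puts neighbors a few tens of cell widths apart. The reader may then be looking at scattered colonies, with a signal that depends on where they lie.

No calculation tells us how dense is dense enough. Experimental results suggest that starts of about 0.001 or less often produce mismatched replicate curves, while roughly 0.01 tends to grow as a uniform sheet. The size of the error is poorly established, but a search for small IC50 differences has little room for it.

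Raise the inoculum twentyfold by diluting the cultures 1:25 before adding them to the caffeine. Before committing three days, grow quadruplicate untreated and partly inhibited wells that way. Proceed if their traces agree and the bottoms show lawns after a day, and add more cells if separate colonies remain.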